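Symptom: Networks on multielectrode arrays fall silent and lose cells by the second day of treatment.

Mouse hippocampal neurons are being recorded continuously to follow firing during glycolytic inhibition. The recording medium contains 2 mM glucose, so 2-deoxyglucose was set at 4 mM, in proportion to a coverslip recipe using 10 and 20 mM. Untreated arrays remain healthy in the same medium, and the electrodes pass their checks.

Likely cause: Glucose that sustains untreated neurons can become insufficient with 2-deoxyglucose present. Scaling both sugars down can increase death even though there is less inhibitor.

Remedy: Return to 10 mM glucose with 20 mM inhibitor. Thresholds are poorly established, so compare 10/20, 5/10 and 2/4 mM at the arrays' cell density and medium volume, each against equal glucose with mannitol replacing the inhibitor. Count propidium iodide-positive over Hoechst-positive nuclei across independent platings. Interpret firing only in a mixture that lowers NADH/NAD+ and preserves survival beyond the recording period.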